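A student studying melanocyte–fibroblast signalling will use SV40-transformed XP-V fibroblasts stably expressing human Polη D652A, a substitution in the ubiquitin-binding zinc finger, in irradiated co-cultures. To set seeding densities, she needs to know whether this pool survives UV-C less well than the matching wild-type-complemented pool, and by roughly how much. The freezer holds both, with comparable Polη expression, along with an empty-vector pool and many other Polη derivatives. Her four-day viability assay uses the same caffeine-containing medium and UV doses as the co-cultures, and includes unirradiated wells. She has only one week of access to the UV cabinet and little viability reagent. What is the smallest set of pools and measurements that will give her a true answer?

The quantity required is the ratio of surviving fractions for two particular pools under co-culture conditions. Both come from the same XP-V background and express comparable Polη. Separate transfection and selection may have left differences besides D652A, which would matter when attributing a phenotype to the zinc finger. Here, however, those differences travel into the co-cultures with the cells, so they belong in the measurement.

A shared fault is the next possibility. If neither construct complemented well, or the doses were too mild to reveal Polη dependence, the pools would look alike. An empty-vector pool would help distinguish these cases from full rescue by both. Yet every one of those explanations leads to the same seeding decision, because equal survival at the working doses needs no correction. The empty vector would therefore consume reagent without changing the answer, as would the other derivatives.

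Caffeine enhances UV killing in Polη-deficient cells, so the size of any gap depends on the medium and dose. Both already match the intended experiment. Unequal plating, baseline growth and caffeine toxicity are accounted for by dividing each irradiated signal by that pool's own unirradiated signal. A four-day readout combines death with growth arrest, but viable cell mass is what matters for seeding, and colony formation would take longer to answer a less relevant question.

Melanocytes might modify fibroblast survival somewhat, although nothing stated suggests an effect large and selective enough to upset a rough estimate. Triplicate wells should resolve a difference worth adjusting for, and one run fits within the week.

Test only the D652A and wild-type-complemented pools, side by side in triplicate, unirradiated and at the co-culture UV doses, using the existing four-day assay. Normalize each pool to its own unirradiated wells, then divide D652A survival by wild-type survival at each dose. That ratio can be used with good confidence as a rough guide to seeding.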